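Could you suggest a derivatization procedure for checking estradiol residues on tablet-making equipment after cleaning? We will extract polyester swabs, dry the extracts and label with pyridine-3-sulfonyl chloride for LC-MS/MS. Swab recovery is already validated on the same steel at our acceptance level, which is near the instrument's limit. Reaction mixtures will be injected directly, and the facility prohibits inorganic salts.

Most people would worry first about residue left behind by the swab, but your recovery validation covers that. My concern is that an instrument rule forces you to replace part of the chemistry. It is tempting to fill such a vacancy with the best-known catalyst, yet fame says little about yield with a given pair of reactants, and in trace work less product means less reach.

You are losing carbonate buffer, and the familiar replacement is DMAP. On the limited evidence available, it leaves you about 40% of the product, making the quantification limit some 2.5 times higher. You could then be unable to show that clean equipment passes, even with an isotopic standard.

Choose quinuclidine, which performs as well as carbonate with this reagent. Add its free base in acetonitrile to the dried extract with the sulfonyl chloride, allowing enough for the HCl formed and an extra equivalent if your reagent is the hydrochloride. Begin with 15 minutes at 60 °C, then adjust time and base to a plateau, since those conditions come from dansylation. Compare absolute areas with a carbonate reaction, desalting both sets identically for that test. In routine runs, divert the early-eluting base to waste.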